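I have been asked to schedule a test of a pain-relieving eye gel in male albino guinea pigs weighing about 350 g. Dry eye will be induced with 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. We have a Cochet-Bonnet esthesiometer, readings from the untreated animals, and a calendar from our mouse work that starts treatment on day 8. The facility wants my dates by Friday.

Corneal sensitivity on this regimen falls before it rises. Around day 10 the cornea is swollen, sometimes ulcerated and nearly numb. By day 21 it is hypersensitive, although dosing has not changed. With the mouse calendar, I would be starting an analgesic as the eyes went numb.

So I will book five weeks, add saline controls, and agree on ulcer checks and humane endpoints with our veterinarian. My baseline belongs on day 21. After recording spontaneous blinks and eyelid opening, I will shorten the filament from 60 mm in 5 mm steps until two of three touches produce a blink.

I can randomize if edema and ulcers have largely cleared, staining and low tear production remain, and the animals respond at longer lengths than controls. Otherwise I will review their welfare and retest later, since the timing rests on limited evidence.

Gel or vehicle goes in on days 22 through 35, with both inducing agents continuing. I will call it analgesia only if treated eyes approach normal without deteriorating while vehicle eyes stay hypersensitive.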